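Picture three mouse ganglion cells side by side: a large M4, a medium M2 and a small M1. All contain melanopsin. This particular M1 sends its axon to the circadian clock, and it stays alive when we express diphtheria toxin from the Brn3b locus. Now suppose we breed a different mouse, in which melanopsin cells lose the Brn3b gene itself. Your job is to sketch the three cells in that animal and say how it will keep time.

Many of you will shrink the first two and leave the M1 alone. But what did its survival tell you? It told you that the cell never received a lethal dose. Such cells do contain some Brn3b message, and our best inference is that they make too little toxin to die.

To get the sketch right, measure expression. Trace the cells back from the clock, hybridize a fluorescent probe, subtract background from each cell's mean brightness, and check against a knockout. Then line up the subtypes. Brn3b descends from M4 to M1, and size descends with it. Deletion takes everyone further down that slope, so draw all three smaller, including an M1 with a sparser arbor than usual. Keep their dendrites in the same layers, because the subtypes remain recognizable.

Your mouse will still follow the light cycle, but expect more daytime running and less punctual starts. Proving that this M1 population is responsible would take deletion restricted to its projection. And since this lesson rests on one factor, test it with a pilot before carrying it to another gene.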